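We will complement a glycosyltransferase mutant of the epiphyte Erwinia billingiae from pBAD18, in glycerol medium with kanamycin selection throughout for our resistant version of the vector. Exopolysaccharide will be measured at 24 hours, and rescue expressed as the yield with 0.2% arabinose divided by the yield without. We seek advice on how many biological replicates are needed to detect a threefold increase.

Plasmid loss is the usual objection, and continuous selection answers it. Before counting replicates, though, examine the denominator, which assumes that a process has stopped when it may only have slowed. In trypanosome labelling experiments, incorporation can persist after the label is diluted, possibly from an internal reserve, and make transport look sluggish.

Here, persistent expression without inducer could inflate the denominator, so that the correct gene scores one or less however often you repeat it. Indeed, leakage of one putative Erwinia glycosyltransferase restores normal exopolysaccharide, while standard induction gives mutant yields and delays growth. Nobody knows why, or how widely this applies.

I would pilot three replicates of mutant and wild type, each with gene or empty vector, at both doses, and size the experiment from that scatter. Harvest by growth phase and normalise to density. At each dose, calculate 100 × (C − M)/(W − M), where C is the complemented mutant and M and W are the empty-vector mutant and wild type. Make zero arabinose a primary endpoint, and declare induced failure uninformative if the induced gene impairs the wild type.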